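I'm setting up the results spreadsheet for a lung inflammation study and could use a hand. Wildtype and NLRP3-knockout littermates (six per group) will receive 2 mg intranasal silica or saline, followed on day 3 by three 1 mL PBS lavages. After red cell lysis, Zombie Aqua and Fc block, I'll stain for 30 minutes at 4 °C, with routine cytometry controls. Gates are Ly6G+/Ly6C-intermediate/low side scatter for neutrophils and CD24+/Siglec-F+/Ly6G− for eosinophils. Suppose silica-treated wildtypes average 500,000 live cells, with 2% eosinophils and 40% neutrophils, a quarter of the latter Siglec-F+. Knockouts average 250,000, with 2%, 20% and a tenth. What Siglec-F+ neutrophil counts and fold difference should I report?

Report about 50,000 Siglec-F+ neutrophils per mouse in the lavage of silica-treated wildtypes and 5,000 in knockouts, a tenfold difference, or a 90% reduction.

For wildtypes, 500,000 × 40% gives 200,000 neutrophils, and a quarter of those is 50,000. For knockouts, 250,000 × 20% gives 50,000 neutrophils, and a tenth of those is 5,000. The tenfold difference combines fourfold more neutrophils with a 2.5-fold higher Siglec-F+ share.

Eosinophils also carry Siglec-F, and you have about 10,000 in wildtypes and 5,000 in knockouts. To be counted as neutrophils, though, they would have to appear both Ly6G+ and low in side scatter, whereas they are Ly6G-negative with high side scatter. Even if 5% slipped through, the counts would be 50,500 and 5,250, still a 9.6-fold difference. Your gates already handle this, so no subtraction is needed.

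In the spreadsheet, give each mouse columns for total live cells, neutrophil fraction of live cells and Siglec-F+ fraction of neutrophils, and multiply the three before averaging. The final means may differ slightly from these figures, which are products of group averages. Report each group's mean and spread alongside the saline controls, and take the fold difference as the ratio of the two silica group means.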